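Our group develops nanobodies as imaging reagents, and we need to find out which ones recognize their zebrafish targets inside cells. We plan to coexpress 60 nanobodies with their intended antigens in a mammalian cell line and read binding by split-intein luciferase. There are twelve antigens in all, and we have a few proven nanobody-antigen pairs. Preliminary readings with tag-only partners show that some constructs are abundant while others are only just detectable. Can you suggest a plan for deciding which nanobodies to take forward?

The most useful addition is a large set of deliberately mismatched pairs, which will show how much light a non-binder gives at each expression level.

Without them, you would probably divide the pair reading, S, by the nanobody's tag-only reading, B, times the antigen's, P. That works if background keeps pace with B × P, but it can lag far behind. Division would then favor barely expressed nanobodies and mark down the abundant binders you want.

First, assemble about 80 combinations of nanobodies with antigens unrelated to their targets. Avoid homologs that might cross-react. Use your preliminary readings to cover the whole range of B × P expected for the intended pairs, and prepare some additional mismatches as an independent test set.

Next, measure everything together, including intended pairs, mismatches, proven binders and new tag-only controls.

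Then take base-ten logarithms and fit a straight line through the 80 mismatches only: log S = α + β·log(B × P). Do not borrow a slope from elsewhere. Keep the intended pairs out, since many probably bind and would pull the line upward.

Now calculate log S − α − β·log(B × P) for each nanobody with its target. This is its log fold excess over expected background, so 0.3 means about twofold and one means tenfold. Advance the highest scorers among those above the mismatches' 95th percentile.

Before committing, plot the mismatches' scores against log(B × P). Both the fitted and independent sets should lie close to zero without curving or drifting. Mark any candidate outside their range as uncertain. Evidence for this scoring is limited and may not transfer to nanobodies, so also compare it with raw signal and the simple ratio, using ROC area and recovery of proven binders at a stringent threshold. With few positives, that comparison will be rough. A slope near one means the ratio would serve too.

Finally, retest valuable low scorers with the tags moved, because a weak score does not rule out binding.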